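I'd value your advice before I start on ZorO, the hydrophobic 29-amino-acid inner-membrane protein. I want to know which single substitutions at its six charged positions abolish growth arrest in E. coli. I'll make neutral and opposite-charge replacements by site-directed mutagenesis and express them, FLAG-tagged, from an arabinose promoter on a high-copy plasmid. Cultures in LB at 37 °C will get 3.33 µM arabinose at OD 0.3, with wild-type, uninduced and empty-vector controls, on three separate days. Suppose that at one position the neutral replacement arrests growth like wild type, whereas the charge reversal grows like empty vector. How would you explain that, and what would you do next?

The two replacements ask different questions. The neutral one tests whether the native charge is needed, while the reversal tests whether the opposite charge is tolerated. Full arrest by the neutral variant shows that the native charge is dispensable at this expression level.

Suppose the eventual conclusion, that the reversal disrupts ZorO's action within the membrane, proved wrong despite good controls. The unseen step would lie between induction and insertion. Wild-type, uninduced and empty-vector cultures cannot show whether a particular variant accumulates or reaches the membrane, and an absent peptide would give exactly the same growth as empty vector. This is a credible possibility: a shift of two charge units is substantial in 29 residues, flanking charges influence orientation, and uninserted peptide can be degraded. At low induction, a severalfold drop might be enough to prevent arrest. However, the hydrophobic stretch is largely preserved, so membrane association may well survive. Either way, the substitution would still abolish arrest, and only the explanation would change.

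A second possibility is an unrelated mutation in the promoter or araC, since leaky expression from a high-copy plasmid favours inactive clones. Repeating one clone on three days would miss this. It is less likely than a real substitution effect, and whole-plasmid sequencing would settle it.

The best reading is that this position does not require its native charge but cannot tolerate the opposite one, plausibly because of altered insertion, orientation or helix packing. The next step is an anti-FLAG blot of whole-cell, soluble and membrane fractions from wild type and both variants shortly after induction, using Tricine gels, a 0.2 µm membrane and fraction markers. Comparable membrane levels would point to defective action or orientation there and justify a depolarisation assay. Reduced levels would point to production, stability or targeting, and call for retesting at matched membrane abundance.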